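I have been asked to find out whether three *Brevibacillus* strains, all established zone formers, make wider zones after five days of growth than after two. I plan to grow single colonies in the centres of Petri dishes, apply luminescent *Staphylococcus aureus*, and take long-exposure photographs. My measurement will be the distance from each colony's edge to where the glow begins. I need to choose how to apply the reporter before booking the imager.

The obvious first choice is a seeded agar overlay, so I'll think through whether anything argues against it. I know that tyrothricin-producing *Brevibacillus* can leave a ring of glowing *S. aureus* in an overlaid microplate well. When a reader collapses that well into one number, the ring can make a powerful strain seem inactive, and I would use broth for that kind of screen.

My answer, though, will come in millimetres from a picture. Light beyond the dark area takes nothing away from its width. In fact, I need those living cells to show me where inhibition stops, and I need them to stay put. A liquid layer would move both the cells and the antibiotic around and blur the very boundary I want to locate.

What deserves my attention is consistency. I'll stagger the colony inoculations so that both ages receive the same reporter suspension, use equal overlay volumes on replicate dishes, and keep the incubation, exposure and boundary threshold fixed. I'm booking the imager and pouring the reporter in agar.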